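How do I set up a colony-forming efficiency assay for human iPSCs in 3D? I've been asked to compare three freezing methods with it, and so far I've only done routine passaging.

Seed a known number of single cells in Matrigel, grow them for five to seven days, and divide the colony count by the live cells seeded. Practise with unfrozen cells first, as efficiency varies widely between lines.

1. Freeze one single-cell harvest by all three methods, with at least three vials each. If a method requires clumps, dissociate after thawing.
2. Thaw into your usual medium with 10 µM Y-27632, a ROCK inhibitor that single iPSCs need to survive even if your routine passaging doesn't use it. Spin, strain and count with trypan blue.
3. On ice, mix cells into at least 70% Matrigel containing Y-27632. Pilot 500, 1,000 and 2,000 cells per 30 µL dome, aiming for 50 to 150 colonies. If you use E8, which lacks albumin, Y-27632 alone may leave few survivors, so add 1% (w/v) serum albumin to the cell suspension and the first day's medium. The benefit varies between labs, so pilot with and without it, then treat all groups alike.
4. Plate triplicate domes in a prewarmed 24-well plate, set for 15 minutes at 37°C, and add 500 µL medium. Check for clumps, which inflate the score.
5. Feed daily, keeping Y-27632 for the first 48 hours in every group. If fresh cells grow poorly, extend it and any albumin, or try CloneR2 instead.
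6. Image through the whole dome and count blind above a preset diameter, such as 50 µm. Hollow cysts are normal, and OCT4 staining checks that they remain undifferentiated.

Include freshly Accutase-dissociated cells each time, and repeat with three independent freezes. Also report colonies per cell originally frozen, because counting only survivors can flatter a harsh method.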